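A normal-sized PCR band tempts you to call a fly line normal after a transposon has been excised. Yet the line can lack detectable protein, possibly through a small regulatory lesion far away. Screen on band size alone and you throw out a useful mutant.

Likewise, terrible absorbance ratios tempt you to bin a root DNA extract. It may amplify perfectly well, because ultraviolet-absorbing contaminants need not hinder the polymerase. Both screens dismiss real positives for lacking the customary appearance.

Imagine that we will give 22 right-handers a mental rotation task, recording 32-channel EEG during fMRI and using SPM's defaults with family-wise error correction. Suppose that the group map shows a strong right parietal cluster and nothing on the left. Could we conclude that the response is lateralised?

Again a screen on appearance precedes the real test, so atypical positives can disappear. Voxel brightness is our band size or purity ratio, and dim cortex our discarded sample. Losing it on the left would manufacture rightward dominance.

So we cannot conclude that yet. EEG equipment, probably the cables, can darken cortex enough that SPM never tests it, and one affected participant suffices. Inspect every mean image, every individual mask and the group mask. If excluded cortex still carries signal, scale each person's normalised, smoothed volumes voxelwise by the grand mean over their own mean, avoiding near-zero denominators, and refit. Then compare temporal signal-to-noise across hemispheres, and test left against right directly in homologous regions with matched coverage.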